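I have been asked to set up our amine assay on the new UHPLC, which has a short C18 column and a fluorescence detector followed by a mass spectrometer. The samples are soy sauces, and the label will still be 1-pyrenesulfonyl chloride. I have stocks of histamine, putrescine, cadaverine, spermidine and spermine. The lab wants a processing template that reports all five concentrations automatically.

A template with one window per compound would suit my four linear amines. Histamine, though, can give three well separated products even when labelling is complete. All show excimer emission and have the doubly labelled mass, so they are probably isomers, and a new instrument will not remove them. The pattern has little published support, and I must establish counts and times here.

1. I will label at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, then quench with proline. Reaching pH 10 costs signal.

2. I will excite at 350 nm and record near 486 nm, which favours products bearing several pyrenes.

3. Most importantly, I will run each amine separately against a reagent blank and inspect the full gradient. A candidate must grow with concentration and show excimer emission. Two histamine peaks may come well before putrescine, where I could mistake them for impurities.

4. I will extract m/z 640 for protonated, doubly labelled histamine. A product missing one label would be 264 lower, near 376.

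5. I will tune the gradient until cadaverine and the histamine peak expected just behind it have a resolution of at least 1.5. Otherwise cadaverine gains area that belongs to histamine.

6. I will make the template total every confirmed histamine peak, in calibrants and sauces alike. A single window wastes signal and introduces bias whenever the proportions change. Even the total may be several times weaker than putrescine's response.

7. I will compare calibration slopes in spiked sauce and pure solution. If they differ, I will add standards before extraction, plot total area against added concentration and calculate concentration as intercept divided by slope. I cannot count on 1,7-diaminoheptane as an internal standard to correct this.

8. Finally, I will measure recovery with independent spikes, because histamine can still read low after calibration in matrix.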